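This entry covers inducing and scoring heat-induced stress granules in the gonad core of adult C. elegans hermaphrodites. Germline reporter strains are often grown warm to limit transgene silencing, but rearing at 24°C nearly abolishes large core granules. After three hours at 31°C, expect them in roughly nine in ten animals reared at 20°C and fewer than one in ten reared at 24°C, though some of the rest form small ones. The loss occurs both with endogenously tagged TIAR-1::GFP and in untagged worms stained for CGH-1. It is easy to miss, since a somatic hsp-16.2 reporter is still induced normally and oocyte granules can still form.

The loss probably reflects a change specific to the gonad core rather than a general failure to sense heat. Warm rearing may acclimate the animals, or the smaller jump to 31°C may simply be too weak a stimulus.

Raise every group at 20°C from hatching. Choose a marker visible at that temperature, such as a TIAR-1::GFP knock-in or CGH-1 staining. One way to apply the shock is to put one-day-old adults on sealed, seeded plates in a 31°C water bath for three hours, leaving controls at 20°C. Image immediately, because granules return to baseline within about four hours at 20°C. One way to score is to class each core as having large, small or no granules, and to record oocytes separately.

If oocytes respond but cores do not, check the rearing temperature. Also check the genotype, since losing tiar-1 gives the same pattern.

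The suppression is established for one-day-old adults reared at 24°C from hatching and given this shock. Rearing at 20°C is usually cheap, so do it for other stresses and tissues too. Likewise, avoid 25°C and brief warm spells, and do not rely on a late return to 20°C. If changing would be costly, for example by requiring a new strain, first rear siblings at 20°C and at your usual temperature. Stress about 30 stage-matched adults from each group, and score them blind beside unstressed controls.

Warm rearing is reasonable if both groups mostly form large granules. Rearing at 24°C also remains suitable when you measure only somatic hsp-16.2 induction or the recovery of embryo viability after heat shock. For scoring core granules, default to 20°C from hatching.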